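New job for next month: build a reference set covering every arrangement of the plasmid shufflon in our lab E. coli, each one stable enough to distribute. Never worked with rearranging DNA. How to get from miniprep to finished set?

I'd delete the shufflon recombinase gene, rci, then supply it briefly from a removable plasmid to generate arrangements that freeze once it's gone.

Start with long-read sequencing, using a prep suited to large, low-copy plasmids. Your DNA will be a mixture, so inspect individual reads to count segments and arrangements. Three freely rearranging segments give up to 48 combinations, and four give 384. If you only need each PilV variant, that's seven in R64.

Remove rci by lambda Red, sparing the recombination sites, and check for other copies in the host. Add arabinose-inducible rci on a temperature-sensitive vector at 30°C, induce with 0.2% arabinose, and sample from 30 minutes to overnight. Cure at 37 to 42°C on glucose, then move the plasmids into a recA host lacking rci to separate mixed copies.

Type colonies by sequencing barcoded amplicons spanning the shufflon. Expect to screen several times more colonies than arrangements, and synthesise the stragglers. For a small set, or PCR standards alone, synthesising everything is easier.

Sequence each final plasmid, recheck after about 50 generations, and freeze in 15% glycerol. Trust native reads over faint PCR bands, since the repeats can produce chimeras. These plasmids are often conjugative and carry resistance genes, so check that before shipping.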